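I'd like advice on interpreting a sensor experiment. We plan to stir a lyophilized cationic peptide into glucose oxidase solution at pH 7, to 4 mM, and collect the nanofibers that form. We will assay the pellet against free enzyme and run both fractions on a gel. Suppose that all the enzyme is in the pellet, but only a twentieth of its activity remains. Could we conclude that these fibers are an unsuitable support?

Poor capture is the usual explanation for a weak pellet, but your gel would exclude it.

I would look instead at what the enzyme touches on its way there. Whenever a carrier forms around a protein, the protein is exposed first to separate molecules and later to their assembly. Groups that end up packed inside the structure are accessible at the start, so the two states can affect it quite differently, and a final assay cannot tell you which did the harm.

Your oxidase would meet millimolar dissolved peptide before there were many fibers. If that inhibits it, you would blame the fibers and might discard a good support. RubisCO shows that this can happen: certain cationic dipeptide conjugates inhibit it as monomers, although it binds their finished nanotubes and stays active. The mechanism is unresolved, so for your enzyme this is only a suspicion.

To settle it, assay the oxidase alone, with freshly dissolved peptide, and with isolated fibers at the same peptide concentration. A loss with isolated fibers would count against the support. If neither form inhibits, look for precipitation or buried active sites in your original preparation.

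If only fresh peptide inhibits, keep the material and change the order. Assemble it at 4 mM without enzyme, with brief sonication and three days at room temperature. Pellet at about 400,000 g for one hour at 4 °C, replace the monomer-containing supernatant with fresh buffer, and only then add the oxidase, allowing 16–20 hours at 4 °C for binding.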